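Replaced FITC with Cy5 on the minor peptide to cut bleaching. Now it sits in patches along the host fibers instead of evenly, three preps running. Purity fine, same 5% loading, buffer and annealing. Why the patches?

Most likely Cy5 itself is clustering the peptide, since it stacks more readily than fluorescein and, unless sulfonated, is greasy and cationic. In order, I'd try these:

1. Cut the labeled fraction to 0.5 to 1%, making up the 5% with unlabeled minor peptide. Even coverage implicates the dye, as does an enhanced 600 nm absorbance shoulder in the patchy sample.
2. Rule out aggregates surviving from the stock by premixing both peptides in HFIP or DMSO before assembly.
3. If patches persist, switch to Alexa Fluor 488, which resembles fluorescein in charge and bleaches far less. If you need far-red, try sulfo-Cy5.

Very sparse labeling can look speckled by itself, so compare with an equally dilute FITC sample. FITC might also have favored mixing, so confirm with a third dye. If your conclusions depend on mixing, also measure CD of unlabeled blends at several ratios, since 5% may barely register. Departure from the weighted sum of the pure spectra suggests mixing.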